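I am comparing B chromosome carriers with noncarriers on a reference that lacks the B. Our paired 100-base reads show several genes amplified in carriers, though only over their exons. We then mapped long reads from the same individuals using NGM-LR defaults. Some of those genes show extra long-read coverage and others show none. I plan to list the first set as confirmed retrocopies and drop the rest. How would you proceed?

Both decisions could be wrong. Short reads from highly divergent introns fail to map, making whole-gene duplicates look intronless. Inspect your first set: if the long-read excess includes introns, and these are much richer in variants than the exons, classify those genes as complete duplicates.

Your second set may contain true retrocopies, which NGM-LR defaults can miss. Collect candidate long reads, keeping clipped and unmapped ones, and align them separately with a splice-aware program such as GMAP. Call retrocopies where carrier reads pass straight from exon to exon, and leave unsupported cases unresolved.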